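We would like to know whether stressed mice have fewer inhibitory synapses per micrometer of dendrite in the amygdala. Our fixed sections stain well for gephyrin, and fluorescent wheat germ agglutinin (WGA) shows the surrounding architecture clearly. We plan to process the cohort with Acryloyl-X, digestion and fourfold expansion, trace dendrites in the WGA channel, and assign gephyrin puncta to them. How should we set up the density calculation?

Secure the tracing channel first, because both dendrite length and punctum assignment depend on it. Your antibodies should anchor adequately, but lysine-poor WGA is poorly held by Acryloyl-X. You could end up with clear puncta and untraceable dendrites despite good initial staining.

Use biotinylated WGA from the beginning, trying 5–20 µg/mL overnight after mild permeabilization. Wash, then try acrylamide-modified streptavidin at 10–20 µg/mL overnight, avoiding free biotin. It will lock the pattern into the forming gel. Wash, anchor, gel and digest. Clear the protease, incubate overnight with about 1 µM biotin-coupled fluorophore, then wash and expand.

Reports from other groups are inconsistent, so verify this on spare tissue against fluorescent WGA and a control lacking lectin. Set exposure and usable depth from those gels.

Then trace major dendrites, blind to group, within well-labeled depths. Calculate density as N × E/L, where N is the number of assigned puncta, L is expanded length and E is that gel's linear expansion. Compare groups using per-animal values, and leave the finest processes out.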